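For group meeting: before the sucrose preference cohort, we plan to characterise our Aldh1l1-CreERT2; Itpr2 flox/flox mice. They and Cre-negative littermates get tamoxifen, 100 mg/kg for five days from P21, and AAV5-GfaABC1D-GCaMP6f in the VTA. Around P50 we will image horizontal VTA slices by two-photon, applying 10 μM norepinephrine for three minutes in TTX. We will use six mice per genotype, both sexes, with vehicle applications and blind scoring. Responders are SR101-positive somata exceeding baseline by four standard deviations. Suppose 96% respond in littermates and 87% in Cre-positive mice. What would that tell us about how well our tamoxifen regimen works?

It would be tempting to turn 96% versus 87% into roughly one astrocyte in ten recombined and blame the tamoxifen. That arithmetic assumes a cell without Itpr2 scores as a nonresponder, so we should consider how a successfully recombined cell might still pass.

Spontaneous events and movement during application could cross the threshold, but our vehicle runs would expose those, and TTX removes responses driven by neuronal firing. SR101 can label oligodendrocytes, although they should contribute little signal with GCaMP under GfaABC1D. Leftover IP3R2 protein is possible, but we image about 25 days after the last injection, which should allow substantial turnover. None of these seems likely to account for 87%.

Our definition of a responder worries us more. Losing IP3R2 should remove most of the large somatic response to norepinephrine, but it leaves other IP3 receptors, calcium entry across the membrane and signals in the processes. How much response to expect in the VTA is unsettled, since labs report mixed results with norepinephrine even in wild-type astrocytes. We are applying a strong agonist for three minutes and accepting anything four standard deviations above baseline. A small, late rise therefore counts the same as a full response, and a quieter knockout baseline could even lower the bar. We also have no measurement of what a true null astrocyte in the VTA does under this protocol. Widespread deletion with weak residual responses could give 87%, and so could a largely failed induction. Amplitudes from the same recordings would hint at which we had, though partial loss of the receptor could shrink them too.

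We would therefore read that result as leaving the efficiency of our regimen undetermined, and we are quite sure it would not justify raising the dose. Before the sucrose preference cohort, we will keep the dosing as planned, compare the distributions of response amplitude mouse by mouse, and stain VTA sections from these animals for IP3R2 with an astrocyte marker, using littermates as the reference. The fraction of astrocytes that have lost the protein will be our measure of the regimen.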